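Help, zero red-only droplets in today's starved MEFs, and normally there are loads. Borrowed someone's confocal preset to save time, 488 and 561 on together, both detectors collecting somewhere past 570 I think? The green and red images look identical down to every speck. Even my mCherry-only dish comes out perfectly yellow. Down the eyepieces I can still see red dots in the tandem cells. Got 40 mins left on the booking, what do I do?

It's almost certainly the preset. With both lasers on and both detectors collecting past 570 nm, your "green" channel is recording mCherry, so everything red comes out yellow. The yellow mCherry-only dish gives it away, and the red dots down the eyepieces suggest your cells are fine.

1. If you have an old image that worked on this microscope, open it and use Reuse or Apply settings. That's the quickest fix.

2. Otherwise, set up two sequential tracks: 488 excitation collecting about 500 to 550 nm, and 561 excitation collecting about 580 to 650 nm. Have only one laser on per track, check that the dichroic suits both, and set the pinhole to about 1 Airy unit. For live cells, switch by line so puncta don't move between colours.

3. Spend two minutes on the mCherry-only dish. It should be bright in red and essentially blank in green. If it's still yellow, check that 561 is off in the green track and that the two displayed channels come from the right detectors.

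4. Set power and gain on fed tandem cells, then check that a starved field isn't saturated. Red-only droplets should be back. Keep those settings for every dish.

5. Aim to be acquiring within ten minutes. Take starved and fed cells first, around ten fields each, then any other treatments. Skip z-stacks and heavy averaging, and leave five minutes to save the raw files, including an mCherry-only image.

If the control still looks wrong after ten minutes, grab the facility staff or load the software's stock EGFP and mCherry settings. If time runs out on live cells, fix in 4% PFA for 10 to 15 minutes and image later. Treat that as a backup, since neutralising lysosomes can restore some GFP signal and reduce red-only counts.

Don't quantify today's earlier images, as they have no usable GFP channel. Save the working preset under your own name before you leave.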